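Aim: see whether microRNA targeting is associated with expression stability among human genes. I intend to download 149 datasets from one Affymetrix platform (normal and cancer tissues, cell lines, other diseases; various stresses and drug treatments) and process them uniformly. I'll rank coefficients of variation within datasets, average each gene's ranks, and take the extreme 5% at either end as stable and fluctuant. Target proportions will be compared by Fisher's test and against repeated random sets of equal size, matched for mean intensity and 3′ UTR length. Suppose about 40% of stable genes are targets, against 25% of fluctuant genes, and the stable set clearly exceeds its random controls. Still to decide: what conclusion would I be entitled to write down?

I could write: "Across these 149 human datasets, microRNA targets are enriched among stably expressed genes (about 40%, versus 25% of fluctuant genes), and the stable set contains more targets than expected from its expression level and 3′ UTR length."

That is a 1.6-fold difference, or an odds ratio of 2. With several hundred to a thousand genes per set, it is far beyond sampling noise, and the matched controls address the two most obvious confounders.

Could the cancers and cell lines be creating the association? Variation is ranked within each dataset, so an abnormal baseline does not itself count as fluctuation, and quirks of individual tumours or lines are diluted by averaging. To create this gap, those samples would have to steady targets or unsettle non-targets consistently across many unrelated experiments, at matched intensity and UTR length. Nothing here suggests that, and my claim concerns stability across this varied collection anyway. The conclusion stands as an association, consistent with microRNAs buffering expression, though it does not show that they cause the stability.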